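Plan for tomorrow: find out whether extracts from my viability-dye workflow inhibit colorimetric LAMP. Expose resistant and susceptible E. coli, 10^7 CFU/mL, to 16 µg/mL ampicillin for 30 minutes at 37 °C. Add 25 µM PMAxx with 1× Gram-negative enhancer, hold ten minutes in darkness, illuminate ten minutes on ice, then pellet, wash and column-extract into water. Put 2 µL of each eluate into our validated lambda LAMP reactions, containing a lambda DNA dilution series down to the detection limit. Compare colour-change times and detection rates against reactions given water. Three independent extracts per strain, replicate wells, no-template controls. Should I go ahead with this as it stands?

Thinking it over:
What could actually reach the LAMP tube? PMAxx is my first thought, since active dye could bind the lambda template and look like polymerase inhibition. But ten minutes of light should consume most of it, and the wash and column then remove free dye, its products and the enhancer. Lambda only meets the sample after all that. If enough residue survives to delay amplification, that is precisely the effect I am trying to detect.

The colour readout depends on acidification of a weakly buffered mix, so a buffered eluate could hold it pink despite good amplification. I am eluting into water, which removes the usual cause and makes water the right comparator. Any guanidine or ethanol carried off the column is again part of my real workflow, and taking lambda down to the detection limit with replicates should expose losses that abundant template would hide.

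Then there is the ampicillin. Thirty minutes could weaken the susceptible cells enough for the enhancer or the spin to lyse them, so the two strains may yield quite different amounts of DNA. That would matter if I were reading viability from an E. coli target. Tomorrow the target is added afterwards in known amounts, so unequal recovery cannot masquerade as inhibition, and testing both strains covers both kinds of extract.

Could the extracts supply target themselves? Some E. coli carry lambda or related prophages, which might mask a delay at low input. That would need a close match across the whole primer set, and it would announce itself as colour changes that stopped tracking the dilution series, with extract wells outperforming water near the limit. My layout would already show that, and the no-template controls cover reagent contamination.

I am going ahead as written. I feel sure the comparison can tell me whether 2 µL of these extracts appreciably slows the reaction or costs me detections, which is all I am asking of it.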